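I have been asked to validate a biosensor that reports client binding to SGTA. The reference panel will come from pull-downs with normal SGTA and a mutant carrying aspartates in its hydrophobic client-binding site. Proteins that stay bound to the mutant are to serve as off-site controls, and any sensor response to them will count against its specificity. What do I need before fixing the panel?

My off-site controls would all rest on one charge. Overexpressed TRC40 keeps golgin-84 despite groove aspartates, yet loses much of it with lysines there. The aspartates may attract its transmembrane histidine, or the lysines may indirectly disturb a contact elsewhere. Should SGTA behave similarly, I could fail a good sensor. I'll blot every survivor, whatever its sequence, with empty vector, parent and both matched charge mutants together, normalizing to bait. Those retained above background by both become provisional off-site controls. Anything lost with either moves to the site-sensitive panel.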